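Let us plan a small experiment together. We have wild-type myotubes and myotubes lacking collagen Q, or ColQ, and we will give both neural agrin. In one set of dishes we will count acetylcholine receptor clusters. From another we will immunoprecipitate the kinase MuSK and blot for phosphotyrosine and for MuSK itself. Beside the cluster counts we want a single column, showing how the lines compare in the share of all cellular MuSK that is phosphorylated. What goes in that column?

The ordinary phospho/total ratio goes there, although these particular cells should make you stop and think before you say so.

Cultured myotubes without ColQ hold a normal amount of MuSK but display roughly 40% less of it on the surface, where agrin acts. Their phospho/total ratio after agrin looks normal, while phosphorylation calculated per surface receptor is substantially higher. If we meant to say how strongly the accessible receptors are activated, we would need to biotinylate parallel unstimulated dishes and report the ratio both before and after dividing by relative surface MuSK.

Now look again at our column. It concerns all the MuSK in the cell. Internal receptors belong in that denominator, and we are claiming nothing about each receptor on the surface.

So divide each phosphotyrosine signal by the MuSK signal from the same immunoprecipitate, and set wild type to one. Because two different antibodies produce those signals, you get a relative measure rather than a percentage. Head the column "phospho/total MuSK, relative to wild type" and put it next to the cluster counts.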